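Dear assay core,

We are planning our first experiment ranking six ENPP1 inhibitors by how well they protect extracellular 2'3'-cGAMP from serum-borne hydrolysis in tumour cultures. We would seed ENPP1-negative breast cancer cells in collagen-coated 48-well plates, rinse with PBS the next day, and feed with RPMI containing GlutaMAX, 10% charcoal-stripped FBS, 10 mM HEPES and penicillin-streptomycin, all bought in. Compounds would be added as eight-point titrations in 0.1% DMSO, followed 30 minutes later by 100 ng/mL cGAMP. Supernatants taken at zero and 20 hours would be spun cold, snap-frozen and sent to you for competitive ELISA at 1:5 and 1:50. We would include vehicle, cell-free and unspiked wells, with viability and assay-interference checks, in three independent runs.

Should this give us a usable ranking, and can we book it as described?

The spike starts at roughly 150 nM cGAMP, and I want to know what decides how much remains after 20 hours. Cells could import some or export their own, but their volume is tiny beside the medium, and the cell-free and unspiked wells would expose either effect. Such a polar molecule should lose little to collagen or plastic. Cold handling limits hydrolysis after collection, and the dilutions give starting values of 20 and 2 ng/mL, which are reasonable for a competitive ELISA.

The inhibitors could bind albumin, but protection in serum is the property being ranked, so that belongs in the result. Toxicity and antibody interference are already covered.

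That leaves the intended route of loss. With ENPP1-negative cells, essentially all the target enzyme must come from the serum, and this serum has been processed. Charcoal mainly removes small lipophilic molecules, so I would not assume ENPP1 is gone. However, commercial stripping can also alter protein and metal content and sometimes includes heating. ENPP1 needs zinc, which RPMI does not supply by formulation. If this lot is weakly active, cGAMP will survive in vehicle wells and all six curves will be flat. Conversely, a very active lot could exhaust the spike early and hide partial protection. The planned controls would reveal either problem, but only after the titrations and ELISA plates had been spent.

I would therefore make one addition before booking the full experiment: a small cell-free time course in the exact medium, sampled at about zero, four, eight and 20 hours, with and without a saturating dose of a known ENPP1 inhibitor. As a rough target, I would want 70 to 90% loss that the inhibitor prevents, using that to confirm the endpoint and serum lot, or moving to unstripped, unheated serum if loss is slight. I cannot say that this lot will fail, but I am fairly confident that its unmeasured activity is the main risk to a usable ranking.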